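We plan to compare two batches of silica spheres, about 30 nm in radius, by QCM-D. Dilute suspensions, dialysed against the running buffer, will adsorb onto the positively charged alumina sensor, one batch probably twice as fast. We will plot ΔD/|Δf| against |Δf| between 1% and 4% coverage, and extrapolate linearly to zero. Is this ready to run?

Most people would worry about a viscosity step on injection, but dilute samples in matched buffer take care of that. A subtler issue is whether the quotient really removes the amount bound. On exon arrays, gene and exon estimates that respond unequally to expression produce false splicing calls. QCM-D has such a mismatch when linkers hold particles above the surface: ΔD grows as |Δf|^0.85, the ratio never settles, and one must compare power-law prefactors instead of intercepts.

Your spheres sit directly on the sensor, and you fit below about 5% coverage, where the frequency response is still linear. Those are the conditions in which linear extrapolation is appropriate. Run it as written, and compare the two intercepts.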